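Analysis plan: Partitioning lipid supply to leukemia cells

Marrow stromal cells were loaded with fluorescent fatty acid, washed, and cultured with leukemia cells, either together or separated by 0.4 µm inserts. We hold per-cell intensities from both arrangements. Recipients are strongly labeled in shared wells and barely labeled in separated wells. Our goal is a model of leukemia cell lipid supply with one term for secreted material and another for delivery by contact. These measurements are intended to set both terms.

Measure transfer from unfiltered conditioned medium, alongside new inserts, before fitting either term. An insert prevents contact but may also retain large microvesicles and budded lipid droplets. Subtracting insert signal from co-culture signal would credit their contribution to contact and understate secretion.

1. We will incubate labeled, washed stroma in dye-free medium for approximately 24 hours, reserving the final wash to assess carryover.
2. We will centrifuge the medium at 300 × g for five minutes, recover it with any floating lipid, and confirm the absence of donors by microscopy. This handling is critical, because sterile filtration, harder spins, or freezing could remove or damage the carriers in question.
3. We will pass one aliquot through a 0.4 µm filter. Albumin-bound probe will be filtered separately to measure adsorption.
4. Recipients in 24-well plates will receive about 500 µL of unfiltered medium, filtered medium, or final wash. Inserts and direct co-cultures will run concurrently at matched donor-to-recipient ratios.
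5. We will image at 6 and 24 hours, continue if signal is still emerging, and verify internal label in confocal stacks.
6. We will estimate filtration loss as 1 − (filtered signal / unfiltered signal), using background-subtracted intensities. These aliquots share a source and exposure time, so their comparison isolates filtration.

If both medium and inserts transfer label, the model will include secretion with at least some small carriers, and filtration loss will indicate whether inserts understate it. If only unfiltered medium works, the insert value will be rejected as an estimate of secretion. If neither works while co-culture does, a contact term will be provisionally supported. Differences between formats will not be treated as exact rates, since dose and timing also differ.

Support for large-carrier exclusion is so far qualitative and narrow. No term will be assigned to vesicles or droplets until particles have been isolated and imaged.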